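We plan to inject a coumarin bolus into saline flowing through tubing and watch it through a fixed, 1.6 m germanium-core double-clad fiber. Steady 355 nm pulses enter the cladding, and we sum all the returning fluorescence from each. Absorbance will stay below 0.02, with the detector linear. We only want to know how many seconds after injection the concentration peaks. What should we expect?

Dye shading itself is the usual fear, but your absorbance is too low for that. Your sum does include light from something other than dye, and such light can be counted as target. Plant flavonols, probably by fluorescing inside cells, can pass for surviving fluorescent parasites in this way.

Here the fiber gives an early burst, mainly from its launch end. In lifetime work it pulls the estimate down, so one gates on the sample pulse, which arrives about 16 ns later through 1.6 m.

With steady pulses and a fixed fiber, though, the burst adds the same amount to every reading, and adding a constant cannot move a maximum. Expect a hump on a raised baseline, and read its peak time directly, without gating.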